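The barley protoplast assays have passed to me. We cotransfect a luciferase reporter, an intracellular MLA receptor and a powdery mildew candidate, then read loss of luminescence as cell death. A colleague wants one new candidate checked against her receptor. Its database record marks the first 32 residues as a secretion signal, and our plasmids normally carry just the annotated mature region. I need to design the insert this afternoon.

What would an undiminished signal tell me? It could mean no recognition, or it could mean that my insert lacks a few essential residues. A 32-residue leader is long enough for me to doubt the boundary, and a luminometer cannot reveal a response that my cloning has removed. Keeping the leader is no guarantee either, because it stops some effectors from being recognised inside the cell.

So I will request the spliced gene from start to stop and make four plasmids on one backbone. One will be uncut, and the others will lose 20, 26 or 32 codons and gain an initiator codon. I will also run two cleavage predictors and add any different boundary they propose. Each plasmid gets wells with receptor and wells without, and an established pair goes on the same plate. If protoplasts run short, the uncut form and the 20-codon deletion come first.

A repeatable drop that needs the receptor is evidence even from a single form. Should uncut beat the annotated mature form, I will suspect excessive trimming. These spacings rest on little evidence, so my own comparison has to decide.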